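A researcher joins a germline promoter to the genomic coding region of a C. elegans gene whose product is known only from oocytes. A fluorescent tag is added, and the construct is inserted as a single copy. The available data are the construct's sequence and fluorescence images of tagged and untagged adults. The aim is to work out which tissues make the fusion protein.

Transcription responds to enhancers throughout a construct, including those in native introns. The possible tissues are therefore the promoter's plus any the introns add. Intronic GATA-factor sites might add the intestine, even for an oocyte protein, although this mechanism is unproven. So scan the introns and include the gut as a candidate.

Measured gut brightness equals autofluorescence plus tag signal. Subtracting the mean of age-matched untagged worms, imaged identically, therefore estimates the tag's share. Accept it as probably real if it exceeds control variation, is channel-specific and recurs across independent insertions.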